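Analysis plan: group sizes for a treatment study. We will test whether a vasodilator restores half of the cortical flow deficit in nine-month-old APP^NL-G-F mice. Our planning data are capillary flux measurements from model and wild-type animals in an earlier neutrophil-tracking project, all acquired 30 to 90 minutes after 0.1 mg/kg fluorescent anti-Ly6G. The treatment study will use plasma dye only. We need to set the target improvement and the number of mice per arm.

The target depends on the untreated deficit, which our planning data probably understate. A non-depleting dose of anti-Ly6G can increase flow in this model, probably through reduced neutrophil adhesion, while wild-types have too few stalls to benefit. Uniform dosing therefore leaves the bias in place. Because the evidence is slight and differs among laboratories, we will measure the effect ourselves.

1. We will record resting flow in antibody-naive, nine-month-old mice of both genotypes. This provides our primary estimate of the deficit. Baseline stalls will be scored as unmoving shadows in the plasma.
2. We will randomise each genotype to the original antibody dose or an isotype control, and revisit the same vessels through 90 minutes. Labelled images will identify cells but will not supply baseline stall counts.
3. With the mouse as the experimental unit, we will test the genotype-by-treatment interaction. We will estimate the fractional rises at 30 to 90 minutes, net of drift, as a in the model and w in wild-types.
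4. We will convert the archived fractional deficit d to D ≈ 1 − (1 − d)(1 + w)/(1 + a). As a purely arithmetical example, d = 0.12, a = 0.10 and w = 0 give D = 0.20, moving the target from 6% to 10% of wild-type flow.
5. We will bootstrap mice in both datasets to obtain an interval for D, and check it against step 1. If they conflict, the pre-injection measurement takes priority.
6. For 80% power at a two-sided 5% level, each arm needs about 16s²/(D/2)² mice, where s is the between-mouse standard deviation without antibody, expressed as a fraction of wild-type flow. We will repeat this across the interval for D.

If calibration proves impossible, we will describe d as a post-antibody deficit and a probable underestimate, mark the group sizes as provisional, and apply no borrowed correction.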